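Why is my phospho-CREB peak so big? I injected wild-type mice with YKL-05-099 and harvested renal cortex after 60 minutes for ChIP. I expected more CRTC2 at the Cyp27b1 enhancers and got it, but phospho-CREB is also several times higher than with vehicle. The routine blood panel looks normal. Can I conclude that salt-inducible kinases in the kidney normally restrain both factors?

Not yet. That drug can raise parathyroid hormone (PTH), which increases phospho-CREB severalfold, even while routine chemistry looks normal. Not everyone sees a PTH rise with these inhibitors, so assay it yourself, with FGF23, between 30 minutes and 24 hours, covering hours one and three. Then repeat the ChIP with a structurally unrelated inhibitor such as SK-124. If it recruits CRTC2 while PTH and phospho-CREB stay flat, and your drug raises both, your extra peak is probably hormonal. Blocking the PTH receptor should then remove the increase.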